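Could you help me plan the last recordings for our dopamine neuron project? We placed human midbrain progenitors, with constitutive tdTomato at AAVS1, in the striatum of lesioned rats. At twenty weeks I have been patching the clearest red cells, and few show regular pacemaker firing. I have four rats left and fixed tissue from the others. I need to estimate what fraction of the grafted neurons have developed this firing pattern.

Use the remaining rats to record dim and unlabeled cells too. Even at AAVS1, a reporter can shut down as neurons differentiate, so your clearest cells may be the least developed. Evidence for this is thin, and your midbrain grafts need their own check.

1. Confirm that the starting cells were almost uniformly red, and look for fading in differentiating cultures.

2. With red hidden, select cells in fixed tissue that stain for human nuclear antigen and MAP2. Then determine each rat's fraction, f, with enough native tdTomato to target, using live slices to set the threshold.

3. Compare brightness between DCX-positive cells and more mature NeuN-positive cells.

4. Patch across all brightness levels with a green dye in the pipette. Log positions, and stain afterward to confirm human neurons.

5. Estimate the pacemaking fraction as f × v + (1 − f) × u, where v applies to visible neurons and u to invisible ones. If the dark recordings fail, let u range from 0 to 1.

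Describe your present data as coming from tdTomato-positive cells. The graft may still prove immature, but those cells alone cannot settle it.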